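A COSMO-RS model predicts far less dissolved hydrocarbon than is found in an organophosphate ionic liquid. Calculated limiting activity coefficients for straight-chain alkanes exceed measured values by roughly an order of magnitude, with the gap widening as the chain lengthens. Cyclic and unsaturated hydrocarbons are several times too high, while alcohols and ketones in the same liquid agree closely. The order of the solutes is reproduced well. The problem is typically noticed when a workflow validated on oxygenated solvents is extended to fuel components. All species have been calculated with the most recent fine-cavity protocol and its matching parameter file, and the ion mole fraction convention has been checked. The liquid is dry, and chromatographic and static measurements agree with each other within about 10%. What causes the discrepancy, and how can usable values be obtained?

The likeliest cause is a systematic error in the fine-cavity parameterization, BP-TZVPD-FINE, which overestimates the cost of dissolving each nonpolar segment, so the gap grows with chain length. Agreement between the two experimental methods makes adsorption an unlikely explanation.

First recalculate the hydrocarbons and ions with the cheaper BP-SVP-AM1, using AM1 geometries, BP/SVP COSMO single points and matching parameters. In diethyl phosphate liquids it tends to come closest for hydrocarbons, though still low, while BP-TZVP runs lower still. This may not hold for your liquid, so check all three against your measurements and choose the smallest root mean square error in ln gamma for each class. Keep FINE for alcohols and ketones. If the ions have long chains, also check sensitivity to extended and folded conformers.

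A factor of about two may remain. If that matters, fit measured against calculated ln gamma separately for each hydrocarbon class, using five or more solutes and checking by leaving each out. Apply the correction only to this liquid and the fitted range. For process design, fit NRTL to measured data.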